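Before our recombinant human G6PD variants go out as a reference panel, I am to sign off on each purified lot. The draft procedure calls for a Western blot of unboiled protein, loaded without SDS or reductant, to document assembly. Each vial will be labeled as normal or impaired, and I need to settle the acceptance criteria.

Requiring a strong dimer could pass the wrong lots. Normal enzyme is mostly monomer on this blot, and some severe variants with poor activity show surplus slow dimer. Since other labs' results are mixed, I need my own baseline: wild type and a known severe variant, assayed and blotted at least three times, with each band quantified on its own. Only if the contrast reproduces will surplus slow dimer count as a warning. However clean its lane looks, a lot gets my "normal" label only after passing activity and thermostability tests.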